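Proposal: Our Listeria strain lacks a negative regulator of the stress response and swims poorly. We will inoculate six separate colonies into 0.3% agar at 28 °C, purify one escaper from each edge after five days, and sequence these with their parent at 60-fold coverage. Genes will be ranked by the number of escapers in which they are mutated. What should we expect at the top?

Review: Your plates reward arriving first, and correcting the defect is only one way of doing that. When a selection also favours improvements that would help healthy cells, a winner can carry both sorts of change. If the general improvements fall in one gene while the corrections are spread over several, a tally puts the wrong gene first.

The top entry could therefore be something like the flagellar switch gene fliM, with the real suppressors listed as single hits below it. A few days in soft agar can select fliM mutations even in motile wild-type Listeria, probably as an adaptation to the assay, though the evidence is limited. Even six hits out of six would not establish suppression.

Please run at least two independent wild-type colonies under identical conditions, purify their edges however normal they look, and sequence them with their own parent. Subtract each parent's variants, and treat genes hit in both backgrounds as probable adaptations. Then group the mutant-specific changes by pathway. If the deletion leaves the stress response overactive, expect your best candidates to be assorted lesions in its activators.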